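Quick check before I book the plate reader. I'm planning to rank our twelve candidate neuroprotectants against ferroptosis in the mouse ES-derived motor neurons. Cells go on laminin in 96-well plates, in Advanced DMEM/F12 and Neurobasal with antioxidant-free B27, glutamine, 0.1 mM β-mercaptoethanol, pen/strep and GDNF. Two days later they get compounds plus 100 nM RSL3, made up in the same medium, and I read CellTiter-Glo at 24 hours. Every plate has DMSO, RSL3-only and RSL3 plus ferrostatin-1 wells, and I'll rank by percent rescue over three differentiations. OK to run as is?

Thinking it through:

What does the ranking depend on? RSL3 has to kill enough neurons to leave room for rescue. Your controls will show whether it did, but only after you've spent the cells.

Is the readout a problem? ATP is a reasonable survival measure for a first ranking, and ferrostatin-1 ties the loss to ferroptosis. Three differentiations cover batch variation. Antioxidant-free B27 removes the obvious protectors, including vitamin E.

Is the rest of the medium innocent, then? I doubt it. It still contains 0.1 mM β-mercaptoethanol, and you add a fresh supply with the RSL3. That thiol reacts with cystine and lets cells obtain cysteine without the usual cystine transporter. This supports glutathione synthesis. So even your RSL3-only wells contain a ferroptosis protectant.

Doesn't RSL3 act downstream of that? It does inhibit GPX4, so the textbook expectation is that β-mercaptoethanol blocks erastin and spares RSL3 killing. But 100 nM is a modest dose and may leave some GPX4 active. A good glutathione supply helps that remainder work. Cysteine also feeds persulfides, which can trap radicals without GPX4. Could the thiol consume RSL3 directly? It is in thousandfold excess over an electrophile, though I'd expect that reaction to be slow at culture pH.

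What would I see if this protection matters? The RSL3-only wells would sit close to DMSO. Percent rescue would then have a tiny denominator, and the order of your twelve compounds would be mostly noise. Results differ between labs on whether β-mercaptoethanol protects against RSL3, so I can't be certain of that outcome, but I consider it a substantial risk, and it is cheap to avoid.

I wouldn't run it as is. Leave β-mercaptoethanol out of the treatment medium in every well, with a thorough, gentle exchange at dosing. Before booking the full series, run one RSL3 titration with and without it. Use that plate to confirm that vehicle cells tolerate the omission and to pick a dose giving strong killing that ferrostatin-1 prevents.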